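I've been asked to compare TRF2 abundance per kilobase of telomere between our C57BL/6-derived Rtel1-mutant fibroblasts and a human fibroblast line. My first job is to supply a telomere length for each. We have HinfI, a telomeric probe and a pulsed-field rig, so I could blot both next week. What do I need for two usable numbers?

A quick blot would credit the mouse cells with too much telomere, making their protein coverage look too sparse. In fibroblasts like ours, the mean HinfI fragment runs roughly 10 kb above the sequenced median repeat length. I can't count on the error cancelling, because the human gap can be about half that, though this figure comes from just one engineered line. Gels will do for watching a culture shorten substantially. For these denominators, I'll prepare 10–20 µg of high-molecular-weight DNA per line and get median repeat lengths by NanoTelSeq long-read sequencing.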